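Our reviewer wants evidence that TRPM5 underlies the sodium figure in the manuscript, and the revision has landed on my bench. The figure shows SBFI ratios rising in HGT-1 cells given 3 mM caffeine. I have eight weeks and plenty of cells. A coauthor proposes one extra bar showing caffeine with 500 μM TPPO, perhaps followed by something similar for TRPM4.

That bar would probably stand twice as tall, because this much TPPO alone raises the signal about as much as caffeine. Yet knocking down TRPM5 should erase most of caffeine's effect. Nicotine's baseline shift and 9-phenanthrol's overlap with SBFI make them poor fallbacks.

I'll therefore silence each channel individually, confirm by qPCR, and compare R(caffeine)/R(vehicle) − 1 with mock and non-targeting cells. A repeatable drop answers the reviewer. I can't assume lower TPPO doses misbehave too, but I would test them without caffeine first.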